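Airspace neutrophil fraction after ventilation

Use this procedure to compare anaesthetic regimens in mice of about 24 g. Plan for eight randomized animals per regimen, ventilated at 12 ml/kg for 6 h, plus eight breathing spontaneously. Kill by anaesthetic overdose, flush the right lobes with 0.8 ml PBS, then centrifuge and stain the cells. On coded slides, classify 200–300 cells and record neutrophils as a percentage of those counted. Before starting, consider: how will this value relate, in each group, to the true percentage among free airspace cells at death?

The most obvious difference between your groups, apart from inflammation, is how well they lavage. Injured lungs may leak, trap fluid or contain collapsed regions, and so return a different share of the 0.8 ml. That matters for total cell yields and can affect cytokine concentrations. Here, however, neutrophils and all other cells come from the same suspension, so recovering half as much reduces numerator and denominator together. The error cancels within each mouse, provided you have enough cells to count.

What would not cancel is selective recovery. Macrophages adhere to the epithelium, activation can make them stickier, and a single flush may undersample closed regions. However, firmly attached cells fall outside your target of free airspace cells, and 0.8 ml is ample to expand the right lobes at this body size. For scale, turning a true 20% into 33% would require recovering free neutrophils twice as efficiently as other free cells. A 20% advantage would give only about 23%, and a modest shift of that kind is more plausible.

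Blood contamination could also add neutrophils, particularly if you overdistend fragile lungs. Mouse blood has roughly several thousand red cells per neutrophil, though, so enough contamination to matter would be conspicuous on the slide. Instil gently and note any bloody returns.

I would expect the recorded value to approximate the true free-cell percentage in every group, without an important bias from unequal fluid return. Spontaneously breathing mice should read near zero, with macrophages predominating, and ventilated mice should read higher to the extent that neutrophils have entered their airspaces. Counting 200–300 cells gives a standard error of roughly 2–3 percentage points per mouse at a true value of 20%. The procedure is suitable as written for comparing neutrophil fractions between regimens.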